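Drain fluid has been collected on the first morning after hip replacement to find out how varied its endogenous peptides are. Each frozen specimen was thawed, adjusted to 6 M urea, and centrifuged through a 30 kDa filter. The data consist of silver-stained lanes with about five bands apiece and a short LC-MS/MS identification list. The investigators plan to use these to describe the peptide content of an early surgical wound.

Suppose a peptide is present in amount A and a fraction r reaches the filtrate. It is detected only if r × A exceeds the detection threshold. A missing signal can therefore mean either low abundance or low recovery. Both gel and spectrometer sample the filtrate, so their agreement cannot separate these explanations.

To separate them, hold A constant and change r. Recovery is poor in urea alone and improves when RapiGest or trifluoroacetic acid precedes filtration. Reduced binding is the likely, but untested, reason.

It follows that one specimen should supply three 100 µL aliquots. Dilute each with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Supplement one to 0.05% RapiGest and a second to 0.1% trifluoroacetic acid. Incubate all three for 30 minutes at room temperature, then filter, wash and analyse them identically.

Because A is shared, a richer supplemented lane implies that r limited the original result. Select the buffer by unique peptides, since many fragments collapse into one protein identification. This ranks the extractions without establishing absolute recovery.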